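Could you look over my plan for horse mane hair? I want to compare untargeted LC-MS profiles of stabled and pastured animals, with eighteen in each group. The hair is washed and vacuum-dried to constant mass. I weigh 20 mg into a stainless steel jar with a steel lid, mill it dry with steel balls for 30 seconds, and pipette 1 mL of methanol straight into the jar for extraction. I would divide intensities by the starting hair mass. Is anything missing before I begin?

Your plan is sound. Adding solvent to a milling vessel causes trouble when steel beads have scratched a plastic wall, which then releases contaminants that can suppress analyte signals. That situation calls for moving the dry powder to a clean tube and weighing it. Your jars and lids are steel, so go ahead and extract in them. All the powder meets the solvent, which makes starting mass the correct divisor.

Clean the jars and balls between horses and dry them fully, since leftover liquid hinders pulverization. After adding the methanol, close each jar and sonicate it in an ice bath for an hour. Decant into a centrifuge tube, spin until clear, and take the same volume of supernatant from every sample. Dry this under vacuum at room temperature, then dissolve it in 100 µL of 1:1 acetonitrile and water for injection from a glass insert.

Run hair-free jars through everything as ordinary procedural blanks, and drop features below three times the blank intensity. Finally, use a pooled extract to find the injection volume giving the most features with little saturation.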